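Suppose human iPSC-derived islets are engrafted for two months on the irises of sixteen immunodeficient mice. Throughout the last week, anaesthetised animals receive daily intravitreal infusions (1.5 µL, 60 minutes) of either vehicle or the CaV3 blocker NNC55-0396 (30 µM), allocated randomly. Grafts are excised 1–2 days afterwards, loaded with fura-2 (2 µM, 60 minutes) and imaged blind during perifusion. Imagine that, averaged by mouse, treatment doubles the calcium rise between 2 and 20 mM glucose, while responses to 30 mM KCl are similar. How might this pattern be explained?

KCl bypasses glucose metabolism, so similar responses suggest that depolarisation-driven calcium entry is largely unchanged. After 1–2 days and perifusion, acute channel block is also an unlikely explanation.

Could treatment simply have improved blood supply or survival? Iris grafts vascularise within roughly a month, well before dosing, and both groups undergo infusion. Perifusion delivers glucose independently of host vessels, while a large difference in viability should also alter the KCl response.

The gain therefore probably lies in glucose metabolism, KATP channel closure or excitability near threshold. The best explanation is that a week of NNC55-0396 lastingly improves the coupling of glucose to depolarisation, consistent with CaV3 activity restraining beta-cell maturation.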